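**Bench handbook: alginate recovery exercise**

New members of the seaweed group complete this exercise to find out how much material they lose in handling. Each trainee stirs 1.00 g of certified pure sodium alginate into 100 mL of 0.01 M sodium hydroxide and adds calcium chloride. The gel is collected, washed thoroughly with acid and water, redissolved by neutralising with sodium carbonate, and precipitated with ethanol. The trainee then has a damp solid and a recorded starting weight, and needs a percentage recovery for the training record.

1. Take recovery directly from the weight of the washed, dried product. Weighing misleads when calcium is added to a mild acid or alkali extract of seaweed, because the resulting solid can be mostly substances other than alginate. Such a solid needs sugar analysis before it can be named. Here the only polymer that entered the beaker was certified alginate, so the balance is the right instrument.

2. Wash the damp solid with aqueous ethanol, followed by absolute ethanol. This removes leftover soluble salts while keeping the sodium alginate out of solution. Decant carefully so that fine fibres stay in the tube.

3. Transfer the solid to a tared dish and dry it to constant mass. Cool it in a desiccator before each weighing, since alginate takes up moisture from the air and that water would count as product.

4. Put the starting weight on a dry basis as well. Dry a separate portion of the stock powder in the same way, and multiply your 1.00 g by the fraction of its mass that remains. Otherwise, water in the original powder will look like a handling loss.

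5. Calculate recovery (%) as 100 × dry product mass ÷ dry starting mass. The acid washes removed the calcium and neutralisation restored the sodium salt, so both weights refer to the same form of alginate and need no conversion factor.

6. Enter the result as "sodium alginate recovered, by dry weight", together with the stock's lot number and the drying conditions. These details let the next trainee repeat the exercise on equal terms and compare results.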